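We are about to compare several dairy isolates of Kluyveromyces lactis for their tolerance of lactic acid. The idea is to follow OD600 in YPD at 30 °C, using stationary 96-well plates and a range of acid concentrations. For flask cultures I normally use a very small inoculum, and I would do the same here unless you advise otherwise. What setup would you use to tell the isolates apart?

Take a final OD600 of about 0.01 in 200 µL as your starting point, and confirm it on one pilot plate. These figures come from Saccharomyces cerevisiae. When that yeast is seeded sparsely in still YPD wells, it grows in separate microcolonies and its replicate curves diverge, even with little counting error in the inoculum. Denser seeding gives a uniform layer and excellent agreement. K. lactis may behave similarly, but the same numbers aren't guaranteed to suit it.

Measure log-phase cultures in a standard spectrophotometer and prepare each isolate at 0.0025, 0.005, 0.01, 0.02 and 0.04. Fill at least four wells per density with 200 µL, and record OD twice an hour without shaking. After a day, look at the plate from below and compare the traces.

For the acid series, gently combine 100 µL of cells at twice the chosen density with 100 µL of double-strength acid in YPD. Choose the lowest density at which your isolates give both continuous lawns and overlapping replicates.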